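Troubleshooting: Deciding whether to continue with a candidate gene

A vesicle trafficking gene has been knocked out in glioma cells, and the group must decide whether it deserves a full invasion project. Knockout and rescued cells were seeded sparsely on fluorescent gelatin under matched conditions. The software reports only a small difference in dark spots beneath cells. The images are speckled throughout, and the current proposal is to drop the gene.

Rescore before dropping it. Vesicle-borne protease can digest gelatin away from cells, and this may change severalfold while digestion underneath changes little. Pooling all spots would blur that difference.

Using filled actin masks, report inside spots per degrading cell and, separately, outside spots divided by cell-free area. Check the latter against an unseeded coverslip. Then track both lines on the same gelatin. If the line with more outside spots is no faster, extra travel is an unlikely explanation. In that case, keep the gene and test conditioned medium and vesicles for protease.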